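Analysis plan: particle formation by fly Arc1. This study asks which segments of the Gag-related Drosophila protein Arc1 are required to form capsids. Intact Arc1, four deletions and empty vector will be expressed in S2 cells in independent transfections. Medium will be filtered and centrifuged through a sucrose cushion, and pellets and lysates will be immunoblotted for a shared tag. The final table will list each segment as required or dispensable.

No segment will be scored dispensable without electron microscopy showing capsids. Unassembled protein associated with shed membranes could pass the filter and cushion, producing a strong band with no capsids behind it. We will therefore image sectioned producer cells for every construct, including those with normal bands, using intact Arc1 as the structural reference. Pellets will also be imaged wherever blots and sections disagree. Deletions yielding only aberrant material will be scored as failing to form recognizable capsids in this system. Pellet-positive constructs lacking images will be entered as "pelletable, assembly undetermined."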